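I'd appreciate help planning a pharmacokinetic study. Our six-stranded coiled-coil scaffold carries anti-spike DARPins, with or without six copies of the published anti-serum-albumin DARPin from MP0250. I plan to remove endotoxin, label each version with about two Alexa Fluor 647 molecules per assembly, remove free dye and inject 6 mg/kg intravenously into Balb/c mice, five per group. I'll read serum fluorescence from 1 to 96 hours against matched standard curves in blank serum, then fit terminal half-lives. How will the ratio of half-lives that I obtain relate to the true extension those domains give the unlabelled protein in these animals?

If I imagine getting the wrong ratio despite perfect standard curves, I have to look for something that happens only in the animal. My first thought is species specificity, because a domain that bound only human albumin would give no extension in mice. However, the MP0250 albumin-binding DARPin also binds mouse albumin. With albumin circulating at several hundred micromolar, even a considerable loss of affinity would leave the six-copy assembly essentially always bound. That explanation does not hold up.

Next I ask whether the fluorescence still represents intact protein, which spiked serum cannot tell me. Dye attached to degradation products could flatten the tail of the faster-clearing version and compress the ratio. For that to matter, the products would have to persist in blood at levels rivalling the remaining protein. Alexa Fluor 647 is hydrophilic and stably attached, and small labelled fragments should be cleared quickly by the kidneys. Two dyes on such a large assembly are also unlikely to alter clearance much or disable six albumin-binding sites.

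Finally, I consider whether the shorter-lived version could sink into background and give a falsely shallow slope. A 20 g mouse receives 120 µg, giving roughly 100 µg/mL in serum initially. Far-red fluorescence should follow that through a hundredfold decline or more, which is enough provided the early sampling is reasonably dense and points below the quantification limit are left out.

I expect your ratio to be a fair estimate of the true extension for the unlabelled protein in these mice, within the uncertainty of the fits. I would sample at about 1, 3, 6, 12, 24, 48, 72 and 96 hours and fit each version over its own measurable terminal phase. The extension may be smaller than for a lone DARPin, since the assembly should already largely escape renal filtration, but that would be a real result.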